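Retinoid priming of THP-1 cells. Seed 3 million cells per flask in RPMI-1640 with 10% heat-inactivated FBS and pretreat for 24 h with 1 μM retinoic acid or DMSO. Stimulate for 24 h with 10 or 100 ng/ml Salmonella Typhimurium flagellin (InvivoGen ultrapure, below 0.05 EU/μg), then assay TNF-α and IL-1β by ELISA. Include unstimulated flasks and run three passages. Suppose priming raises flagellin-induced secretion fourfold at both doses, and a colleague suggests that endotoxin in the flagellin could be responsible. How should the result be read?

The useful detail is the endotoxin specification, because it caps how much LPS can reach the cells. At 100 ng/ml flagellin, less than 0.05 EU/μg means less than 0.005 EU/ml. Taking one EU as roughly 100 pg, that is below about 0.5 pg/ml LPS, and below 0.05 pg/ml at the lower dose. THP-1 monocytes generally need hundreds of picograms to nanograms per ml for substantial cytokine secretion.

Retinoic acid could make the cells more sensitive to LPS, but to explain the result at 10 ng/ml flagellin, it would have to bridge a gap of roughly three orders of magnitude or more. That is implausible, whereas both flagellin doses are in the usual range for activating TLR5. Any endotoxin in the serum is also present in the unstimulated flasks, so it is accounted for in the baseline.

The result should be read as it stands. Pretreatment for 24 h with 1 μM retinoic acid increases flagellin-induced TNF-α and IL-1β secretion about fourfold over DMSO, at both 10 and 100 ng/ml.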